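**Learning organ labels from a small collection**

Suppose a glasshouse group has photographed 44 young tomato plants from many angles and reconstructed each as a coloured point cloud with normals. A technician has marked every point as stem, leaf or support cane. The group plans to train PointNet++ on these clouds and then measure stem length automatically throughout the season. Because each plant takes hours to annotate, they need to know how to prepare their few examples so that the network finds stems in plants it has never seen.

Colour and stored normals still describe a point after its position has been scrambled. Training can therefore tolerate severe coordinate noise, and may benefit from it, probably because positions can no longer be memorised. Noise matched to reconstruction error may achieve almost nothing. Noise of 4-11% of plant height, which obliterates organ outlines, can raise stem F1 by roughly 0.15.

Normalise height to one and calculate normals first. At every loading of a training plant, replace each coordinate x with x + σz, where z is a fresh, unclipped standard normal draw. Preserve colours, normals and labels, and evaluate on clean clouds. Compare σ = 0, 0.02, 0.04, 0.08 and 0.12 on validation stem F1, averaged over seeds, however bad the clouds look. Continue upwards until the score levels off, choose from that plateau, and verify on reserved plants.

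Support for this practice is limited, and the benefit may be smaller where overfitting is already controlled. With coordinates alone, or normals recalculated after the noise, it may be harmful, so always include low settings.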